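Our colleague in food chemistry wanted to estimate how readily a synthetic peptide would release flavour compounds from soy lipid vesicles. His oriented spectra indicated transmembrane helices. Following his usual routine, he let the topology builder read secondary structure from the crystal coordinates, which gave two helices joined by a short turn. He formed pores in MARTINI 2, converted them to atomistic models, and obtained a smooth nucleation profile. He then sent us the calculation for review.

We recommend repeating the preparation with the entire peptide set to helix, as the spectra support. The imported turn lets chains lodge in the pore as hairpins, which survive conversion and stabilize it less. That can raise the calculated cost by tens of kJ/mol, however settled the curve appears. Any natural kink can return during atomistic sampling.

Other groups have had mixed outcomes, so he should verify this for his vesicles. He should count hairpins and spanning chains at both resolutions and report the original calculation separately as a sensitivity test.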